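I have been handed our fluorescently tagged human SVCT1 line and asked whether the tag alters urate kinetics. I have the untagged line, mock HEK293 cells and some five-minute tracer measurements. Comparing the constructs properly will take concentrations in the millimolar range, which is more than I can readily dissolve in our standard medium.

Most people would first settle for a truncated neutral curve, assuming that pH 10 would cost half the uptake through ionisation and more through stress. But untagged SVCT1 keeps about all its five-minute urate uptake there, so I shouldn't budget for that loss.

The evidence is slim and doesn't cover our tag. I'll compare background-subtracted uptake at 10 µM in sodium-matched pH 7.4 and pH 10 buffers for each construct. If both ratios are near one and the cells stay intact, I'll go to 1.5 mM at pH 10 and label the constants accordingly.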